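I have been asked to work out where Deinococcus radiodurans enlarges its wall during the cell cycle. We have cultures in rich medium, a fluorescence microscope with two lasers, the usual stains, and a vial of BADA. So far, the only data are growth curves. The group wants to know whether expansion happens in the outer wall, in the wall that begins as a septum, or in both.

My first thought is to look for the brightest region, but brightness only reports where a probe incorporates. In live cells of this species, a half-hour BADA pulse marks the periphery while growing septa stay essentially unlabeled. I need a membrane stain to see them. I can then use the boundary between labeled and unlabeled wall as a landmark.

1. I will give exponential cells about 30 µM BADA for 15 minutes at 30 °C, add 15 µM Nile Red for 15 more, and wash.
2. I will image an aliquot at once, checking each channel for green outlines and red-only septa. Everything depends on this contrast. Its cause is unknown and the evidence is thin, so I need to see it myself.
3. The rest will go back into the incubator for one measured doubling, roughly 130 minutes, before I image again. Continuous two-laser imaging could stop growth.
4. At both times I will select newly separated, symmetric pairs without fresh ingrowth, about 40–50 across independent cultures. Starting cells must have fully labeled outer walls.
5. At the start, I will measure one cell's green wall and red-only septum. After the chase, that material surrounds a daughter pair, so I will measure the pair's exterior green and red-only stretches and omit its new septum.
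6. I will fit ellipses to the membrane outlines. With semi-axes a and b, an arc's length is ∫√(a²sin²t + b²cos²t) dt over its parametric angles. The perimeter minus the unlabeled arcs gives the green length.
7. I will compare each length between times with a Mann–Whitney test.

An increase in green alone means peripheral growth, while an increase in red-only length alone means septum-derived growth. In this species I expect both. Before trusting the answer, I must check that labeled cultures double normally and that the dye stays where it was incorporated.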